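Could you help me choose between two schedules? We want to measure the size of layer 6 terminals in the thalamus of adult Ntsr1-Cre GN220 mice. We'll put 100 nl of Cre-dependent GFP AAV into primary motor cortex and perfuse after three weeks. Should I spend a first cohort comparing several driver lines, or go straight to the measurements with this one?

You are letting a transgene define a cell class, so it matters where that definition was established. A driver taken outside the tissue in which it was characterized can pick out different cells.

That is a real concern in medial prefrontal cortex, where labs' results with Ntsr1-Cre are mixed. GN220 can label sparse layer 5a cells that innervate the accumbens, while a line listed as GN209 can label mainly layer 6 corticothalamic cells. A founder effect is untested, so for work there you would need to confirm the line, counterstain the layers and image both targets.

Your injection, however, is in primary motor cortex, where this line's labeling of layer 6 corticothalamic neurons is well established. Comparing drivers would cost animals without changing your choice. Go straight to the terminal measurements.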